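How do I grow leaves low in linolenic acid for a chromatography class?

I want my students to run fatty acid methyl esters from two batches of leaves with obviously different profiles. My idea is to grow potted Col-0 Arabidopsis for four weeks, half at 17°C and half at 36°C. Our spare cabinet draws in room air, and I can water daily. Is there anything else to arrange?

Best answer: Humidify the hot cabinet. For weeks of growth above about 32°C, hold at least 80% relative humidity, checked with a logger beside the leaves while the cabinet is hot. Use a humidifier or vented covers, then recheck the temperature. In drier air, even well-watered plants may stall or die, probably because leaves lose water faster than roots replace it. Kept humid, they can produce leaves at 36°C, though no seed. The 80% figure rests on limited experience, so try a few pots before the class depends on them.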